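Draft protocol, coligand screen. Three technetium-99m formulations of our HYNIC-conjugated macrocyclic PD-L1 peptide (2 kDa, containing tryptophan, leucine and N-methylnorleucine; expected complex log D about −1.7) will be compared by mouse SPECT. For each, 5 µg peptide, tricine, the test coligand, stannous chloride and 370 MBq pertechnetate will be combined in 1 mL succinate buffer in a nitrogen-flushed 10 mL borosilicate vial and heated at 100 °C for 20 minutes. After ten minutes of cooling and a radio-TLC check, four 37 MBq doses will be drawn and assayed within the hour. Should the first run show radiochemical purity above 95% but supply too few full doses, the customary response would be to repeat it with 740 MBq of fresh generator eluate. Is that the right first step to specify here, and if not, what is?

Start with how much activity you should have. Heating, cooling and drawing take about 90 minutes at most, so with a six hour half-life, roughly 310 MBq remains against the 148 MBq you need. Decay cannot explain a shortfall. More than half the activity would have to be unavailable for dosing.

Could the labelling be at fault? Fresh eluate helps when accumulated technetium-99 or oxidants impair incorporation, but purity above 95% argues against that, provided your TLC resolves colloid. Syringe dead space deserves a thought, since each dose is only about 0.12 mL. Yet even assuming 0.07 mL lost per draw, four doses consume only about 0.76 mL, so it is unlikely to be the whole explanation.

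That leaves the question of whether the product stays in solution. Boiling in plain glass and scaling up the activity work well for freely soluble tracers, often in kits containing far more ligand and bulking agents. You have just 2.5 nmol of peptide, with no surfactant or carrier. A log D of −1.7 seems reassuring, but it describes partitioning of the whole complex, polar coligands included. The tryptophan, leucine and N-methylnorleucine could still form a hydrophobic face, and an amphiphilic peptide can stick to glass, stopper or syringe. Losing around 3 µg would be enough, and TLC would miss it because it samples only the liquid.

Adsorption is therefore my leading suspect if doses run short, though I would not predict that they will. Using 740 MBq might fill the syringes, but it adds no peptide, so I would expect a similar fractional loss with twice the radiation exposure. If that loss differs among coligands, the groups could also receive different peptide masses, confounding PD-L1 uptake.

I am fairly confident that doubling is the wrong first step. Specify instead that you will locate the activity from the first run, by withdrawing the remaining liquid and assaying it, the emptied vial and the used syringes in the dose calibrator. If the activity is on the surfaces, repeat at 370 MBq with a little polysorbate 80, typically 0.01 to 0.1%, in all three formulations.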